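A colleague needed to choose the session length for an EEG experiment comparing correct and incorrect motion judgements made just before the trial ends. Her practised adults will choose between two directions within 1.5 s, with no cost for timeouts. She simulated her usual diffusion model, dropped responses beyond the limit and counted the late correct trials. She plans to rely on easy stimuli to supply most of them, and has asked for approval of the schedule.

This calculation probably overstates the share of last-moment answers that are correct, perhaps by 20 percentage points. It assumes a constant decision threshold, whereas people can progressively lower theirs within a familiar window, penalty or not. Expect scarcely any timeouts and accuracy declining smoothly to about half at 1.5 s, including for easy stimuli. Many late correct trials would then be lucky guesses.

Recalculate the trial counts with collapsing bounds. Because published findings disagree, check both versions against pilot omissions and fitted deadline accuracy before booking sessions.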